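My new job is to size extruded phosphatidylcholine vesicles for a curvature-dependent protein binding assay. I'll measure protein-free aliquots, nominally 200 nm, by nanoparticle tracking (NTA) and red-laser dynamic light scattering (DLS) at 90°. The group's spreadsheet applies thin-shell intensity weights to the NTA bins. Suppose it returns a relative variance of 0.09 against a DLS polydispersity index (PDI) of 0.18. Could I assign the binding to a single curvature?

Protein-induced clustering would be the obvious suspect for a high PDI, but these aliquots will never meet the protein.

What stands out is that the reassuring number comes from data in which some members count far more than others. If the favoured members lie near the centre, the calculated spread partly describes the weighting, and a varied population can seem nearly identical.

In the spreadsheet, vesicles around 225 nm get heavy weight, while small ones and those around 350 nm get almost none. This is probably why conversion typically leaves the relative variance some 40% below PDI. Nor can it put back vesicles that NTA never saw. A pairing of 0.09 and 0.18 would be quite ordinary for a polydisperse sample, and I might credit 200 nm vesicles with binding that really belongs to smaller, more curved ones.

So I couldn't claim one curvature. The cross-check needs the unconverted, number-weighted distribution, and I lose little by dropping a conversion that doesn't reconcile the means either. I'll fit by iterative maximum likelihood from a uniform start until chi-squared changes by under 1%. From the bin fractions pᵢ, I'll calculate m = Σpᵢdᵢ and RV = Σpᵢ(dᵢ − m)²/m², and set them beside the cumulant diameter and PDI. If RV also comes out near 0.18, I'll report binding to a mixture of curvatures.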